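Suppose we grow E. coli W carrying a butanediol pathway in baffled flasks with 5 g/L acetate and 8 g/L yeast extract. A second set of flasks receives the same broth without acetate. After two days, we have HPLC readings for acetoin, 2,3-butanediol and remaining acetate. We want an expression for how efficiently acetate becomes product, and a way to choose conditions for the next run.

Let B be the summed products from other nutrients and A the gain from acetate. The control measures B and the fed culture A + B, so yield = (fed − control) / acetate consumed.

Yeast extract supplies growth and a large B while A can remain near zero. Subtracting B cannot enlarge A, so the medium must change. Replace the broth with buffered mineral medium containing acetate, vitamins and one initial 0.88 g/L dose of aspartate, an empirical choice. Prefer a host lacking ldhA and adhE, even under aeration, and measure both terms again.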